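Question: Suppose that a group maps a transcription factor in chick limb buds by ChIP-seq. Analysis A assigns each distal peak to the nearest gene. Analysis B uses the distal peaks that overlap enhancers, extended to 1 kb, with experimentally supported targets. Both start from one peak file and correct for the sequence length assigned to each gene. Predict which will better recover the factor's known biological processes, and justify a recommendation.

Model answer: Developmental genes often attract peaks simply because they have large territories, but both analyses correct for this.

What separates them is that B buys accuracy by giving up coverage. Where verification has reached only a fraction of the true cases, a verified subset omits much of the truth. An aggregate test can tolerate some misassigned observations, but it can draw nothing from excluded ones.

A will misassign enhancers that skip over a neighbouring gene. B will lose every limb enhancer whose target hasn't been established, so real functions may be judged absent. B will therefore probably do no better than A, and may do worse. This holds for human peaks and is an expectation for chick.

The group should combine them, taking supported targets where available and the nearest start site for each unlinked distal peak. In human data, only maps completed in this way significantly surpass A. They should also use unextended enhancers, because 1 kb extension is more often harmful than useful there, which is an observed fact and doesn't follow from the coverage argument.

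To verify this in chick, they can compute F1 for each map on identical peaks, with the factor's annotated processes as positives and size-matched unrelated terms as negatives. The combined map should score highest.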